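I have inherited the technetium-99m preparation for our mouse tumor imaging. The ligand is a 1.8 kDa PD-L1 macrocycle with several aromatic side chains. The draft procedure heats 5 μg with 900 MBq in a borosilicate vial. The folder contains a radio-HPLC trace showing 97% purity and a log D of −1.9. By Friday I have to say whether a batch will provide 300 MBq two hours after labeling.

My first instinct is to allow a modest handling loss, but the trace only describes what was dissolved. Those aromatic side chains can stick to glass however hydrophilic the whole complex is. At 5 μg, I should budget on leaving over 80% behind. A generic surface capacity calculation could understate that twofold or more.

Usable activity is starting activity × recovery × purity × decay, so 900 × 0.2 × 0.97 × 0.79 gives under 140 MBq. I cannot promise 300.

I will label 5, 15 and 30 μg in silanized vials at our real volume and temperature, with an untreated vial alongside. I will count both liquid and emptied vial, then divide decay-corrected withdrawn activity by starting activity. My loss allowance rests on thin evidence, and silanizing may not recover everything, so these counts decide.

Using 15 μg means 8.3 nmol and about 110 GBq/μmol. That need not hurt the images, since tumor uptake can peak at intermediate molar activity. I will check by biodistribution, then confirm recovery at full scale.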